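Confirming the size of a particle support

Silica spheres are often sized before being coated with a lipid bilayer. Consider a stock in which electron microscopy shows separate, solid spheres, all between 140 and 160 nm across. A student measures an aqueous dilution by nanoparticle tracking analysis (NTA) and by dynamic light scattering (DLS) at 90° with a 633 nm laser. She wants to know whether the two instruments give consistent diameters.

NTA counts particles while DLS weights them by brightness, so the customary comparison begins by converting the counts. First consider whether this could conceal part of the population. It can with broadly distributed vesicles, whose thin-shell weight falls to zero near 350 nm with these optics. Their converted widths tend to be too small, and their distributions are better left weighted by number.

These spheres are solid and span only 20 nm. Their scattering rises smoothly across that range, far from any minimum, and they have no tails to lose. The student can therefore convert as usual.

Calculate q = (4πn/λ)sin(θ/2), where n is the refractive index of water, λ the laser wavelength and θ the scattering angle. For each diameter d, set x = qd/2 and multiply the count by d⁶[3(sin x − x cos x)/x³]². Normalise these products to fractions wᵢ, and compare Σwᵢdᵢ with the DLS cumulant diameter across replicates. Weighting should shift the mean only slightly, so a substantial mismatch calls for checking calibration and aggregation.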